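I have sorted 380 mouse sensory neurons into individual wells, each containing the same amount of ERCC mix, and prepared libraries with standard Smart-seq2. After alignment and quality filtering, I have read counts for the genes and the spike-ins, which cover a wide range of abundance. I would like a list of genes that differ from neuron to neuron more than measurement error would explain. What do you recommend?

The usual first move is to fit a technical noise curve to the ERCCs, and you should do that. It can mislead with droplet UMI counts, where spike-ins may be far noisier than the nearly Poisson endogenous genes, although findings differ between laboratories. Smart-seq2 has no UMIs. One captured molecule yields a variable number of reads, so amplification adds real technical variance that a Poisson baseline would miss.

1. Calculate size factors separately for spike-ins and endogenous genes, and normalise each set.
2. Find each feature's mean μ and squared coefficient of variation, CV².
3. Fit CV² = a/μ + b to adequately detected ERCCs, using a gamma model with an identity link.
4. Test whether each gene exceeds that curve by a meaningful margin, controlling the false discovery rate.

Check the fit by overlaying genes and spike-ins. The ERCCs should span your candidates' abundances without sitting systematically above the genes. Spike-ins cannot report uneven lysis, so also confirm that your best candidates do not simply track cell quality.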